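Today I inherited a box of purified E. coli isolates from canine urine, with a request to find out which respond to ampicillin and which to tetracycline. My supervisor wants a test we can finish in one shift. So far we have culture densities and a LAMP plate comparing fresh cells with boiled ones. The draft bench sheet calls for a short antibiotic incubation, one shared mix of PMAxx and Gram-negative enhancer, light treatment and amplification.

The shared mix worries me. What I will measure is dye entry, and a cell can admit dye without dying. With enhancer present, an ampicillin-resistant isolate can go as silent as boiled cells once it has met the drug. Our fresh-versus-boiled plate says nothing about that combination. Tetracycline poses the reverse problem, as susceptible cells may keep amplifying unless enhancer is added.

So each antibiotic gets its own pilot. I need characterized resistant and susceptible strains, exposed and unexposed, each split into undyed, dye-only and dye-plus-enhancer tubes. I will start near 10^7 CFU/mL with 16 µg/mL ampicillin or 8 µg/mL tetracycline for 30 minutes at 37°C. Staining takes 25 µM PMAxx, 10 dark minutes and 10 illuminated minutes on ice.

A recipe passes if the exposed resistant strain stays near live signal while the susceptible one goes negative. I anticipate using 1× enhancer for tetracycline only. Both exposed strains will join every batch, and either failing makes it indeterminate. Support for these settings is slim, so my calls stay presumptive until checked by broth microdilution.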